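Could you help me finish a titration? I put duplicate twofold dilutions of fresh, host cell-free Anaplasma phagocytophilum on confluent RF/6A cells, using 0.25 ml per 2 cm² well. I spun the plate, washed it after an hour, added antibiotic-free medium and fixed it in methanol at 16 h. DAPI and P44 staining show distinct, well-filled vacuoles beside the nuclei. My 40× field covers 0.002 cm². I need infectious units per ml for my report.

You can count this plate as it stands and use the ordinary calculation.

These assays go wrong when cultures run past the start of bacterial release, which is about 18 h in RF/6A cells. Primary vacuoles then empty and seed secondary ones, leaving the count severalfold low. That is why plates intended for fixation at 24 to 26 h receive chloramphenicol at 16 h. You fixed yours at 16 h, ahead of release, and the vacuoles are already easy to see. There was nothing for the drug to prevent, and there is no loss to correct.

1. Choose dilutions with intact monolayers and fewer than 50 vacuoles per 40× field. Avoid wells so sparse that most fields are blank.
2. Select four fields per dilution in each series, using positions decided in advance so that bright patches do not attract you.
3. Count every vacuole positive for both DAPI and P44. These vacuoles do not fuse, so two in one cell count as two infectious units. Focus through the cells to catch the smaller ones.
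4. Average the fields, and check that the duplicates agree and that counts roughly halve with each dilution.
5. Multiply each mean by the well area divided by the field area, then by the fold dilution, and divide by the inoculum volume. Your area ratio is 1,000 and your volume is 0.25 ml, so infectious units/ml = mean count × 4,000 × fold dilution.
6. Average the estimates from the usable dilutions, and report the result with the host cell type and fixation time.

The figure describes the suspension at the moment you plated it. Free bacteria lose about half their infectivity within an hour in medium at 37°C, so do not assign the same titer to any leftover material.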